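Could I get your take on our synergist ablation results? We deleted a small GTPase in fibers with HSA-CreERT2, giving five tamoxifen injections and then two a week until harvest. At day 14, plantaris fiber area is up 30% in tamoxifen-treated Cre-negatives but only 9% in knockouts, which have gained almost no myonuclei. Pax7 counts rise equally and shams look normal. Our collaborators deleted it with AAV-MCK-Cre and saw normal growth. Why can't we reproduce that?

My best bet is that continued tamoxifen extends your deletion into satellite cell progeny. HSA can switch on as they differentiate, so dosing during overload could remove the GTPase before they fuse. That would explain normal Pax7 expansion without added myonuclei, particularly for a fusion regulator like Rac1 or Cdc42. AAV-MCK-Cre should largely spare these cells. Recombination before fusion may not occur in every setting, so check it in your mice.

Alternatively, your result reflects a real fiber requirement that your collaborators missed through incomplete deletion, since a few unrecombined nuclei can supply a fiber. Compare recombination in PCM1-sorted myonuclei or protein loss in isolated plantaris fibers. If theirs is partial, they need more vector or a longer wait. CreERT2 toxicity is less likely, and tamoxifen-treated Cre-positive mice without floxed alleles would test it.

The deciding experiment is to give only the five injections, wash out for at least two weeks, and operate alongside a group on your current schedule, each with Cre-negative controls. Test sorted myogenic cells, including differentiating ones, for recombination around days 3 to 7. Give EdU during overload and count labeled nuclei inside the dystrophin border at day 14.

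If washout restores accretion and growth, suspect deletion in the progeny, but check that fiber protein remains low, because newly fused nuclei now bring intact alleles. If the defect persists, a fiber requirement is likely. Meanwhile, differentiate your mice's myoblasts with and without 4-hydroxytamoxifen, and check for recombination before fusion and a lower fusion index.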